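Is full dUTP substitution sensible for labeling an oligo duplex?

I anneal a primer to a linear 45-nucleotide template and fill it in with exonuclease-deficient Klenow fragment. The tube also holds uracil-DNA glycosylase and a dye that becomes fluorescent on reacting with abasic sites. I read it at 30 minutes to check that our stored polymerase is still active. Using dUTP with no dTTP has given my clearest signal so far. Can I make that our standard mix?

Yes, keep the full substitution. Cutting dUTP to around 1% pays off in rolling circle reactions that keep making DNA for hours, where sparsely labeled product eventually outshines the heavily labeled product that led early. Your polymerase stops at the end of a short linear template, so there is no prolonged synthesis to make up for sparse labeling. At 1%, most of your products would contain no uracil at all. The brightest mix at your 30-minute reading is the right one to adopt.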